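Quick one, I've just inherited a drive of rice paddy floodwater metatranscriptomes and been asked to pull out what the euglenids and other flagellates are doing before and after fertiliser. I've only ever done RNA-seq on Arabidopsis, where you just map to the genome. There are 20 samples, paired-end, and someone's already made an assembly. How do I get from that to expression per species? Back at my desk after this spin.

You map to the assembly instead, then work out which organism each contig belongs to. Expect genus or family resolution, as euglenid references are sparse.

1. Confirm the assembly covers all 20 samples, and check whether libraries were poly(A) selected, which largely excludes plastid transcripts.
2. Trim with fastp and remove rRNA with SortMeRNA.
3. Quantify against the whole assembly with Salmon.
4. Predict proteins with TransDecoder, assign taxonomy with EUKulele or DIAMOND against EukProt plus bacterial decoys, and annotate with eggNOG-mapper.
5. Sum counts by taxon and gene family.
6. Run DESeq2 separately for each well-covered taxon, including plot in the design if resampled. Normalising within taxa stops population growth masquerading as upregulation.

Try one sample first. If under roughly half its reads map, consider reassembling with rnaSPAdes.

Reference gaps can look like unexpressed genes, so before reporting a shift between photosynthesis and feeding, check it holds with a second database covering your taxa and fits their pathway expression.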